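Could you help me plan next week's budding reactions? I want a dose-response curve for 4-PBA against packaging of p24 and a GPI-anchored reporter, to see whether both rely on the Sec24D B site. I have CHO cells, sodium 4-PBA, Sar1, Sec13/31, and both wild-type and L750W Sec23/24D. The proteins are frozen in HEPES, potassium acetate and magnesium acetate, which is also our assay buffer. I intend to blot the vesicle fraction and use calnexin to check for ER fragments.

Your most important change is to replace acetate with chloride. Acetate binds the B-site arginines that recognize carboxylates on export signals and 4-PBA. At over 100 mM, it could weaken cargo capture and make this millimolar drug look less effective than it is.

1. Prepare a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2, and use it at 1×. You do not need sorbitol.
2. Dialyze or desalt all the coat proteins into chloride buffer, so that they bring no acetate with them.
3. Permeabilize the cells with digitonin. Your old buffer is acceptable for this step, provided you then wash and resuspend in the new one.
4. For each 100 µL, mix cells containing 25 µg protein with 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31.
5. Titrate 4-PBA around 10 mM, using NaCl to equalize sodium across tubes. Include an L750W reaction for complete blockade and a reaction without coat.
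6. Incubate for just 10 minutes at 37°C to limit contamination from post-ER membranes, then collect and blot the vesicles.
7. Check for ER fragments with ribophorin I and the coat-free reaction. Calnexin, BiP, GRP94 and ERp57 are unsuitable because blockade increases their packaging.
8. Correct for the fall in vesicle yield. Divide each cargo's treated/control ratio by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, after confirming that those four move together. Sec22b is not a suitable reference with Sec24D.

With your cells and paralog, expect 10 mM drug to roughly halve p24 packaging, and the mutant to leave a fifth to a quarter after correction. How strongly acetate interferes in budding has not been established. To find out, add acetate reactions at matching ionic strength, with and without drug.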